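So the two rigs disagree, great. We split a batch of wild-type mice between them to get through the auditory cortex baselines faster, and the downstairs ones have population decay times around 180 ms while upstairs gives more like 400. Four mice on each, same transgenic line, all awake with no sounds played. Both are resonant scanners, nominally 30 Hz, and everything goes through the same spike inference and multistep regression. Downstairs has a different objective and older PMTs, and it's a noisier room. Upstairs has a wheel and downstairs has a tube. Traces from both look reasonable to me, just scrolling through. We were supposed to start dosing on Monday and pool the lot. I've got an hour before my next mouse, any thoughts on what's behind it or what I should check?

My best bet is the wheel versus the tube. Running and the arousal that goes with it add slow, shared fluctuations that can easily lengthen the fitted decay. Room noise could contribute too, since the downstairs auditory cortex isn't really sitting in silence.

Spend the first ten minutes on the actual frame timestamps, though, because your difference is suspiciously near twofold. Two-frame averaging or two planes downstairs, analysed as 30 Hz, would halve the decay time. If so, correct the interval and rerun the inference and fit.

Next, refit the upstairs data using only still periods, dropping about five seconds before and ten after each run, and never pairing frames across gaps. Image motion will do as a rough proxy if you didn't log the wheel. If 400 falls towards 180, you have your main cause, and the fix is the same restraint on both rigs.

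Check whether the downstairs optics give you fewer cells, too. Summing a small, fixed set into imaging frames can shorten the fitted decay, especially below roughly a hundred cells. Refit random upstairs subsets at the downstairs count, and if the gap shrinks, compare mice at one count where the estimates level off.

The other candidate is signal quality. White noise alone should only lower the autocorrelation's amplitude, but spike inference on noisier traces can change its shape, and a different objective changes neuropil contamination. Overlay the curves for all eight mice, and check that the fits exclude lag zero and have a free amplitude. Then, with cell counts matched, add noise to the upstairs traces until they resemble downstairs, and rerun the inference. If that closes the gap, try starting both fits a few lags later and check the downstairs light collection.

Before Monday, image two or three mice on both rigs, ideally the same fields, using the tube in both places once they're used to it. A remaining gap points to the optics or the room, so check for sound with an ultrasonic microphone while scanning.

I wouldn't pool the raw values, but you can still start dosing. Keep each mouse on one rig, balance drug and vehicle within rigs, and analyse log change from its own baseline with rig as a factor. If you change the restraint, retake those baselines first.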